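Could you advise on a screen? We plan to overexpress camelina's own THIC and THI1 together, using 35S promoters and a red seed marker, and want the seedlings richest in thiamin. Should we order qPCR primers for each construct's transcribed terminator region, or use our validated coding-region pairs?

Your existing pairs would add two sources of RNA into one reading, and contributions that move oppositely can erase each other. Neurons firing at two opposite phases of a stimulus cycle likewise look unresponsive when their phases are averaged. If your native transcripts fall as the transgenic ones rise, you could discard good lines.

In camelina that is only a suspicion. In Arabidopsis carrying both transgenes, though, both totals can look normal while free thiamin climbs more than tenfold. The native copies are apparently turned down, even THI1, which lacks THIC's repressing riboswitch.

Order the construct primers, confirm that wild type gives no signal, and run them beside your existing pairs. Choose lines using those signals and separate LC–MS/MS measurements of free thiamin, its monophosphate and its pyrophosphate.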